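Washing a cell wall probe from infected cells does not stop the bacteria inside from using it. Leftover label keeps replacing what the wall sheds, so steady fluorescence disguises rapid renewal. The difficulty is general: a level records only the balance of gain and loss, and reveals neither separately.

**Worked case**

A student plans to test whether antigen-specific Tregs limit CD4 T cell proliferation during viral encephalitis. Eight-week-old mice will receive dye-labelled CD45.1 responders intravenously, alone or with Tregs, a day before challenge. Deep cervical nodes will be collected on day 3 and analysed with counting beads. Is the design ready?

It, too, measures a pool that fills and empties at once, so unequal emptying will be mistaken for unequal filling. Here the node replaces the wall, and divided responders replace the label. They emigrate in controls, but Tregs appear to retain them as well as slow their division. The bias can go beyond masking an effect and reverse it: on day 3, Treg recipients can have more responders with greater dye dilution, suggesting stimulation.

The design needs more days and sites. Start with days 3, 4 and 5, adjusted by a responder-only pilot, and three to five mice per group per day. Obtain absolute counts and dye profiles from draining node, spleen and brain. Read a full node with depleted distant sites as probable retention. Infer suppression from reduced dilution and lower counts across sites, provided apoptosis is unchanged.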